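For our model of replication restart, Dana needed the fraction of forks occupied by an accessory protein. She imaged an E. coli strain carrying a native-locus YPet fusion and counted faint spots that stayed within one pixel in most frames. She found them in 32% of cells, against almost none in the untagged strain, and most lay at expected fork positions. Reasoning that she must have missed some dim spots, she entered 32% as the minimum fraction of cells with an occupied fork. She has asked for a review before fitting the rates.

The 32% should stay out of the model for now, because it is not a lower bound. Missed spots reduce the count, but false ones raise it. Fluorescent protein with nothing attached can give seemingly immobile foci in about three cells in ten, even when untagged cells are clean. Dana's data are therefore compatible with no detectable binding. Published experience is mixed, so she needs to measure this on her own setup.

The decisive addition is a strain in which the accessory protein's coding sequence is deleted from the fusion, leaving YPet under the same transcription and translation signals. She should compare its brightness and growth with the fusion's. A background figure borrowed from another promoter will not do.

She should then score both strains identically in independent experiments, keeping stable and transient foci apart. Calling the stable fractions f for the fusion and b for YPet alone, the fraction of cells with detectable specific foci is approximately (f − b)/(1 − b), provided real and background foci arise independently. Replicates can differ by several points, so an excess that small should not be fitted.

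The positions offer little reassurance. Chance agreement equals window length divided by nucleoid length, and generous windows can capture about four-fifths of randomly placed spots.

To tie any excess to replication, she should image washed stationary-phase cells in salts and verify that growth has stopped. A temperature-sensitive mutant is a poor substitute, as heating alone can suppress foci. The growing fusion must exceed this control too. Otherwise, nonspecific DNA binding or slow diffusion could explain the excess.

Lastly, tagged DnaX or HolD, at three or four copies, and HolA, at one, will establish her detection limit.

If both comparisons succeed, the corrected fraction can enter the model as cells with detectable binding, which still differs from occupancy per fork. If there is no excess, the model must allow anything from no binding to sparse, brief or infrequent binding below her limit.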